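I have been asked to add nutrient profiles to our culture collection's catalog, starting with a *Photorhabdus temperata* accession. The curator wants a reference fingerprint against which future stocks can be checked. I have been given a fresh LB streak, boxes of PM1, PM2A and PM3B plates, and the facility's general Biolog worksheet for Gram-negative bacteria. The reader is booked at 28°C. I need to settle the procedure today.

The worksheet calls for IF-0a, and that is my main worry. It is reported to inhibit growth and respiration in *Photorhabdus*, so I could end up cataloging false negatives as traits. Tested strains also cannot use inorganic nitrogen. The evidence is narrow and concerns *P. luminescens* and *P. asymbiotica*, so I must check that it carries over to this species.

I will make sterile M9 without ammonium, using 12.5 mM disodium phosphate, 22 mM monopotassium phosphate, 8.5 mM sodium chloride, 2 mM magnesium sulfate and 0.1 mM calcium chloride. It should be at pH 6.8, with Dye Mix A at 1×.

My first job is to put this beside IF-0a, with the same dye and cell density, and with mannose and Casamino Acids in both. If IF-0a gives less color, the fluid is implicated. Varying supplements alone could fool me into recording a nutritional requirement.

For carbon plates, I will start at 0.05% w/v Casamino Acids and titrate with and without mannose. I want the least that gives strong color with sugar and little without, since amino acids are carbon sources too. For PM3B, I will leave them out and add 20 mM D-mannose, checking glutamate against no nitrogen. A blank ammonium well would not mean the run had failed. I do not expect to need vitamins at this temperature.

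Once the mixes pass, I will swab 48-hour LB colonies into each to 85% transmittance, then bring 0.12 mL up to 12 mL for every plate. Each well gets 100 µL, and I will read triplicate plates every 15 minutes for two days.

Only curves consistently above the negative control will enter the catalog as positives, labeled as respiration. I will file the recipe with them, noting that mannose and the dilute inoculum are working choices that may not be optimal.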